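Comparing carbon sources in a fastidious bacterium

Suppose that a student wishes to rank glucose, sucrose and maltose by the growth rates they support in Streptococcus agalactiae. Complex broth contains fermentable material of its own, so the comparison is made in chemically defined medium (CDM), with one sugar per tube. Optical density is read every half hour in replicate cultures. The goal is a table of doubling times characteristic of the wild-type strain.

A growth curve describes whichever cells have multiplied in the tube, and these may differ genetically from the stock. In CDM, *S. agalactiae* with mutations in the fatty acid synthesis repressor gene *fabT* can become common after one to three overnights. Acclimating the inoculum can thus exaggerate growth and set replicates at odds.

The remedy is to keep CDM exposure short. Raise three or more colonies overnight in Todd Hewitt broth, where this selection has not been seen, and subculture each to an OD600 of about 0.4. Wash twice with sugar-free CDM and inoculate at about 0.05, including a tube without sugar. Omit the first one or two doublings, fit the linear part of ln(OD) against time, and divide ln 2 by the slope to obtain the doubling time.

Verify the result by sequencing *fabT* from the starting and final populations. Superimposed Sanger peaks reveal variants above roughly 15–20%.

The effect is documented for only one strain background and formulation. To assess another, sequence triplicates after one and three passages in each medium. CDM preculture is reasonable if they stay wild type.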